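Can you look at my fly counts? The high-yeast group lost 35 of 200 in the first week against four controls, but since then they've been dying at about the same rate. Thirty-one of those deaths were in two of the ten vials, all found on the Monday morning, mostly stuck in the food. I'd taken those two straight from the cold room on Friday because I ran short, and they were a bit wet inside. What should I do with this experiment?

Keep it running. The early excess is almost certainly from flies sticking in those two cold, wet vials. Assuming 20 per vial, the other eight lost 4 of 160, much like the four deaths in your controls.

1. Record what happened, and exclude both vials entirely from the main analysis, survivors included, because the fault applied to the whole vial. Apply the same rule to any other vial handled that way.
2. Report the exclusion, and show the analysis with all ten vials too, since you decided after seeing the deaths. Censoring just the stuck flies is a reasonable further check.
3. Carry on scoring everything. About 160 flies is enough for a useful comparison, and similar death rates so far don't rule out a diet effect later.
4. In your next replicate, warm the vials to room temperature until the condensation has gone, and take out a few spares the night before. Laying vials on their sides also reduces sticking.

I'd only restart if flies keep getting stuck in dry, warmed high-yeast vials. That would suggest the food itself is too soft or sticky and needs a little more agar.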